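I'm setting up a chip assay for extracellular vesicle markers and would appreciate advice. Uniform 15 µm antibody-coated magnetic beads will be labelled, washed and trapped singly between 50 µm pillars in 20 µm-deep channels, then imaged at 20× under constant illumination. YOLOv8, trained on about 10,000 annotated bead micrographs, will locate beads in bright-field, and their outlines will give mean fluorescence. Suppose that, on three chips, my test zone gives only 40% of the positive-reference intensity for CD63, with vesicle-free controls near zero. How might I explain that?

Let's trace the signal back. We are measuring fluorescent label retained per bead, which depends on how many vesicles were captured and how much accessible CD63 each carries. If no CD63 material were present, we would expect the near-zero control value. Those controls also make bead autofluorescence and label sticking to beads poor explanations for a 40% signal.

Could the detector create the shortfall? Uniform 15 µm beads, held singly and distinct from 50 µm pillars, are easy targets. Because we locate them in bright-field, dim beads are no more likely to be missed, and missing some barely changes the mean. To turn 100% into 40%, about 60% of our detections would have to be blank objects, specifically in the test zone on all three chips. That is implausible and would be obvious on an overlay.

Could the zones differ in labelling or optics? Labelling precedes trapping, so reagent depletion along the channel doesn't apply, and the shallow channels keep beads in nearly one plane under the same illumination.

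We should therefore read this as a real difference, with the test beads carrying roughly 40% as much detectable CD63 as the reference beads. The likeliest explanation is fewer captured CD63-positive vesicles, less CD63 per vesicle, or both, and a test sample has no obligation to match a positive reference. To separate these, we can compare inputs at matched particle counts and use a reference dilution series to convert intensity into relative concentration.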